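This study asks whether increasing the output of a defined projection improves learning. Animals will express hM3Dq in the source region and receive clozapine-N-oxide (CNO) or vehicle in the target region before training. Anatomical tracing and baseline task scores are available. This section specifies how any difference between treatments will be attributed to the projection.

The usual first step would be to label CNO-treated animals "activated." However, terminal hM3Dq can reduce evoked transmission, by around a third at some synapses. Because evidence is sparse and inconsistent across labs, we will first check our projection.

In slices without source cell bodies, we will record channelrhodopsin-evoked excitatory currents before and during 10 μM CNO. We will test 100 × (CNO − baseline)/baseline two-sided. Training will proceed as an activation experiment only if currents grow with hM3Dq and hold steady in channelrhodopsin-only controls.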